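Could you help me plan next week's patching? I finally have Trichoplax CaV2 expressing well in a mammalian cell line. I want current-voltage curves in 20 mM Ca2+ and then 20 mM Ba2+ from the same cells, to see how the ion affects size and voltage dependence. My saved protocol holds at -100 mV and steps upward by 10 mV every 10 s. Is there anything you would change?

Yes. The essential change is to put a 50 ms step to -200 mV immediately ahead of each depolarization. This channel's Ba2+ current gets smaller each time you evoke it, and even waiting 60 s at -100 mV will not prevent that. Your protocol would under-read the later Ba2+ steps, probably displacing that curve negative and making the size comparison unreliable. The prepulse stops the loss.

Here is how I would proceed.

1. Build a sweep with a brief baseline at -100 mV, the prepulse, a direct jump to the test potential, and a return to -100 mV. Cover -50 to +80 mV. Try 200 ms test steps, extending them if the current has not peaked.
2. Lengthen your interval to 30 s. Recovery from prolonged inactivation has a component near 40 s, so go faster only if repeated responses hold steady.
3. Start in Ca2+ and pick cells giving roughly 100 pA. The current will grow in Ba2+, and voltage error grows with it.
4. Deliver repeated +10 mV steps with and without the prepulse, plotting amplitude against pulse number. In Ca2+, the two series should agree.
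5. Collect the Ca2+ curve with the prepulse included, so that both ions receive the same treatment.
6. Exchange fully into Ba2+ and repeat the fixed-step check. Once the prepulsed responses are flat, collect the Ba2+ curve.
7. Inspect leak throughout, as some seals tolerate -200 mV poorly.

For orientation, expect maximal current around +20 mV in Ca2+ and 0 mV in Ba2+, with the Ba2+ current about one and a half times as large.

Nobody knows why the prepulse works, or whether these are the best settings, so keep your control plots. If currents fade in both solutions, or keep fading with the prepulse, look for a different problem, such as ordinary rundown.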